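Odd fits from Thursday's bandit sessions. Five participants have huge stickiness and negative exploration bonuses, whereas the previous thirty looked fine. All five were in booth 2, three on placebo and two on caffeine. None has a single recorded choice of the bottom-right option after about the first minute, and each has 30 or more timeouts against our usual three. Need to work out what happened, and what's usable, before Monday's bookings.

Booth 2's bottom-right response almost certainly stopped registering. Attempts to choose it became timeouts, and the model read the neglect of an increasingly uncertain option as uncertainty avoidance and stickiness. Caffeine wouldn't explain the placebo cases.

Press that button repeatedly for several minutes outside the task, then run a full session, checking these in order:

1. If it fails in both, suspect a sticking switch or loose cable, and swap the device.
2. If it fails only in the task, compare the script and key mapping with a good booth's, especially at the end of practice. Failure on the same trial for all five would strongly favour this.
3. If presses register but aren't saved as choices, fix the response coding and check whether Thursday's raw logs retain them.

Unless the choices registered and gave feedback, exclude all five sessions from the main analysis. One minute is too little to fit, and a three-option refit is only a sensitivity check because the fault changed their task. Keep the previous thirty after checking any booth 2 sessions for missing choices. Document the failure and recruit replacements, preserving allocation and blinding.

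Close booth 2 on Monday unless it passes a full run. Add an alert after five timeouts, since a startup button test would have missed this.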